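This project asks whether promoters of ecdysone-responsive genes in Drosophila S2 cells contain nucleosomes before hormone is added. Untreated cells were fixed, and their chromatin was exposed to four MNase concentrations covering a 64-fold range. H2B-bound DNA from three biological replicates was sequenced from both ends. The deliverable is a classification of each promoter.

Primary profile. We will use fragments below 140 bp from the weakest digest, expressed per million fragments of that size in that digest. Unstable particles are cleaved internally even there, so a mononucleosome profile would miss them, and an all-length profile would be dominated by intact neighbors. Fragments of 140–200 bp will be normalized separately and pooled to locate ordinary nucleosomes.

Depth. We will aim for fragment count × 170 / mappable genome size above 240 overall and 1.3 for the primary profile.

Eligibility. Primary-profile peaks need five fragments and either no ordinary nucleosome overlap or a fourfold normalized excess over mononucleosomal signal in the weakest digest.

Confirmation. Signal must fall as enzyme rises. Scores will be slopes of log2(normalized short signal + median of sample medians) on log2(concentration), detrended for GC.

Classification. With score and rank each scaled to a range of one, the low tail is fragile until the smoothed curve's slope first drops below one. Promoters qualify through a fragile position within 200 bp upstream. Absent calls will not establish depletion.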